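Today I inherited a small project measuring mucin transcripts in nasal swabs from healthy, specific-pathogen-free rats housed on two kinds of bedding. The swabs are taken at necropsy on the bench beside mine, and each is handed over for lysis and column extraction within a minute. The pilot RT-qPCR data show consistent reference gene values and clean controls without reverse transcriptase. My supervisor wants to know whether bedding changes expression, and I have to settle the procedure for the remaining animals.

The usual approach is to add proteinase K only when extraction starts, and its weakness is that it does nothing for the time before that. When a swab travels for a day or more, nasal RNases can work throughout the journey, and someone may then have to open an infectious tube. If I were receiving viral swabs by courier, I would supply tubes with the enzyme already in water and heat them closed on their return.

Do I have any such interval? These swabs reach lysis buffer within a minute, and that buffer stops RNases itself. There is no journey to protect against, and these animals give me no virus to inactivate before opening a tube. An extra warm incubation in water would only add an untested step for cellular transcripts.

I will therefore follow the kit as written. I'll have lysis buffer dispensed before each necropsy, add the protease at its normal step, purify the RNA and store it at −80°C. I'll alternate animals from the two bedding groups, keep the existing controls and compare normalized expression as planned.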